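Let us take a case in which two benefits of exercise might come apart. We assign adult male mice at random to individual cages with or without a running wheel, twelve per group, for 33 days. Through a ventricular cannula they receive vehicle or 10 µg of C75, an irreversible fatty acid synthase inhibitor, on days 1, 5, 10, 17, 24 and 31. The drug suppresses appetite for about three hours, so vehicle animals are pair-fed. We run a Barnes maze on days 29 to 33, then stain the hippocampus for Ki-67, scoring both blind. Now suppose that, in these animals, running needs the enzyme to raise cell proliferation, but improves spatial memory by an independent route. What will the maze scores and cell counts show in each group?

We can follow each benefit separately. In vehicle mice both routes are open, so running raises proliferation and improves memory. C75 closes the route to proliferation, but we have supposed that memory improves by another.

We might wonder whether the day 31 dose, given in the middle of testing, could hide that improvement by changing appetite. The effect lasts only about three hours, pair-feeding matches intake, and the Barnes maze is motivated by escape, with no food reward. Sedentary C75 mice also receive the same dose, so we should still see any advantage that running confers.

We therefore expect both sedentary groups to show roughly baseline maze scores and Ki-67 counts. Vehicle runners will reach the escape hole by shorter paths with fewer errors, and will have more Ki-67-positive cells in the dentate gyrus. C75 runners will perform about as well in the maze as vehicle runners, while their cell counts stay near sedentary levels.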